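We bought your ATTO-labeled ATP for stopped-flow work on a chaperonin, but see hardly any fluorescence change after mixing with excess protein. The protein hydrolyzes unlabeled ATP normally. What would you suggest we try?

The likeliest explanation is that the analog binds without changing brightness, as many ATTO dyes are fairly insensitive to their surroundings. We suggest measuring anisotropy, which should rise clearly on binding to something as large as a chaperonin.

In a fluorometer, titrate about 100 nM analog with protein up to a few tens of micromolar in sites, using your ATPase buffer with magnesium and potassium. Subtract a protein-only blank for scatter, then add 1 to 2 mM unlabeled ATP. A rise that reverses shows specific binding, which you can follow by stopped-flow with polarizers, or by FRET to a partner dye on the protein. If intensity also changes in this titration, your reaction may be finishing within the dead time, so lower the temperature and protein concentration.

If anisotropy stays flat, the label probably hinders binding, which normal activity with unlabeled ATP doesn't exclude. Check for cleavage of the analog by HPLC or TLC, and try another attachment position or the smaller mantATP. Ribose or base labels are preferable for following nucleotide through hydrolysis, since a terminal phosphate label can block it.

Should no analog work, you can follow unlabeled ATP using a fluorescent phosphate sensor for product release, or a native or engineered tryptophan for conformational changes.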